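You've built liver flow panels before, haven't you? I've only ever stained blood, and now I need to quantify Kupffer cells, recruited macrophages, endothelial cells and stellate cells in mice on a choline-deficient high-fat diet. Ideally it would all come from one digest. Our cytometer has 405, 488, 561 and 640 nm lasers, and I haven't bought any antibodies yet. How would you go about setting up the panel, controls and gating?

I haven't worked at a bench, but one digest can cover all four, provided you accept that stellate cells will be underrecovered. Flush the liver with PBS, mince a weighed piece and shake it for 30 minutes at 37°C in collagenase IV (0.5 to 1 mg/mL) with DNase I (50 µg/mL). Filter at 70 µm, remove hepatocytes at 50 g for three minutes, pellet the supernatant at 600 g and lyse red cells. Avoid pronase, which strips epitopes, and gradients, which skew recovery.

I'd start with CD45 BV785, CD11b BV711, Ly6G BV650, Ly6C PerCP-Cy5.5, F4/80 PE, CD64 PE-Dazzle 594, CD31 PE-Cy7, TIM4 Alexa Fluor 647 and a near-infrared viability dye. Check your filters before ordering. Leave the violet 450/50 channel empty for stellate retinoid fluorescence, and record FITC empty too. Fatty liver is very autofluorescent, and this diet can produce fragile, droplet-rich cells, apparently stellate, that fluoresce green as well as blue. Their broad signal can mimic staining in other channels, so run an unstained digest before buying antibodies.

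Block Fc receptors, then stain one to two million cells for 25 minutes, cold and dark.

Gate live singlets with generous scatter limits. Endothelial cells are CD31-high with little or no CD45, and stellate cells are retinoid-positive and negative for both. Split these into blue-only and green-positive cells using chow liver to set the gate, and check the green ones for desmin and F4/80, since lipid-laden macrophages can look similar. Within CD45-positive cells, exclude Ly6G-positive neutrophils and Ly6C-high monocytes, then take F4/80 and CD64 double positives. Resident Kupffer cells are TIM4-positive and CD11b-intermediate, while TIM4-negative cells are largely recruited. Add VSIG4 if you want to distinguish recruits that have become Kupffer-like.

Titrate on liver cells and compensate with beads, using partly heat-killed cells for the viability dye. Include unstained liver from each diet, since backgrounds differ, and fluorescence-minus-one controls for CD45, TIM4, CD64 and F4/80. Pilot on two mice per diet, then run both diets in every session. Add counting beads and report cells per gram and per liver, because infiltration distorts percentages.

Fix a piece of every liver too. Some stellate cells lose retinoid with activation and Kupffer cells extract incompletely, so desmin and CLEC4F staining will tell you whether an apparent drop is real.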